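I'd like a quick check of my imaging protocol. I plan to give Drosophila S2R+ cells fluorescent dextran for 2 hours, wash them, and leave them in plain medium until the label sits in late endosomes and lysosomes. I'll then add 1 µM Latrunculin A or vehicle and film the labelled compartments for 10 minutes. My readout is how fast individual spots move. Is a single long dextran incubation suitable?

Your dextran goes in before the drug does, and serves only to mark the compartments you will track. Long incubations mislead when they are used to judge entry in rapidly recycling cells like these, because latrunculin also slows exit and the retained tracer can conceal reduced uptake. You are drawing no conclusion about entry, and both groups load under identical conditions, so a 1-minute pulse would add nothing. Keep the 2-hour labelling, film drug and vehicle dishes with the same settings, and compare spot speeds as planned.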